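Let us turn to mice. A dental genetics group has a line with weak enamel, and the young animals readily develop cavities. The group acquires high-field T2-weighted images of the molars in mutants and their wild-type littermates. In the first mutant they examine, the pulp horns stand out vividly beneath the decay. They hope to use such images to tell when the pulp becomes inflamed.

Young rats offer a warning here. Their horns are vivid in nearly all sound molars, so that appearance cannot diagnose early pulpitis. As inflammation advances, the bright region grows with no detectable gain in peak intensity, and at an exposure the most inflamed tissue goes dark.

Whether mice behave likewise needs checking. Map the signal in sound, age-matched teeth of each genotype first. If those horns are bright, count only extension beyond that normal territory or focal darkening at an exposure. Verify both in stained sections, and leave the earliest diagnosis to the microscope.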